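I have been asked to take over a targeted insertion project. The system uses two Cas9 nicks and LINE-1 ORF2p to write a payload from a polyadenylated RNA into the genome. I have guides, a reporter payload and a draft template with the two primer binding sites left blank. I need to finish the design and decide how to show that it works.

The natural move is to fill in prime editing lengths, around 13 nt, and count reporter-positive cells. But that assumes base pairing decides where copying starts. ORF2p is drawn to poly(A) and will extend a poorly matched primer, so my first flap could start on the tail. I could lose half my clean first-strand junctions while the reporter and the second junction both looked fine.

Length is therefore an accuracy decision. I will make both sites about 30 nt, hoping for roughly 80% clean first-strand reads without sacrificing insertions. I won't jump to 50 nt, where efficiency can fall. These figures are thinly supported, so I need my own replicates.

For each end separately, I will calculate indel-free reads over all quality-passing reads, using generous gel cuts and alignment windows. I will search faulty alleles for the stretch preceding the tail, A/T runs and duplicated binding sites, keeping deletions in their own column. If unrelated errors persist, I will change guides. Every redesign gets both junctions rechecked, an insertion rate and long reads across the payload.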